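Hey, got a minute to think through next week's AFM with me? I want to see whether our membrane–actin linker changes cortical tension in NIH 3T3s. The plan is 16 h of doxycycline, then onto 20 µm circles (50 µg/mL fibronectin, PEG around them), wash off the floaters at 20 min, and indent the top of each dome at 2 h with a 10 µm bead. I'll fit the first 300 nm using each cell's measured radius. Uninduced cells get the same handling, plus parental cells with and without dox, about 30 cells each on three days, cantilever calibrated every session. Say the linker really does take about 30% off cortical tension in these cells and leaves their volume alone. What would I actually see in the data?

What the cantilever reports is force against indentation, and for a shallow push on a rounded cell that slope mainly reflects surface tension and curvature. So I ask what else could lower the slope, or hold it up, when the linker is induced.

My first thought is adhesion, since spreading changes both shape and contractility. If induced cells spread differently, I could see a difference created by the substrate. But both groups are confined to the same 20 µm circles for the same time, and with equal volumes they should form nearly identical domes. Each cell's measured radius handles the remaining variation. With a 5 µm bead radius and a dome radius near 10 µm, even a 10% radius error shifts tension by only a few percent in the usual droplet model. Adhesion may affect the absolute tension, but faking or erasing a 30% change would need a large, linker-specific response, and nothing here points to one. Similar pattern coverage and retention after the wash would be reassuring.

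I also wonder about the nucleus and cytoplasm, whose resistance could dilute a cortical change. However, 300 nm is only a few percent of the dome's height, so a slow indentation should be dominated by the surface. Any bulk contribution would probably trim the difference slightly, and a large one would show up as curved or strongly speed-dependent traces. If the linker did nothing, I would expect induced and uninduced cells to overlap, with any doxycycline effect also appearing in the parental pair.

Given your premise, I expect induced cells to show shallower force curves and fitted tensions around 0.7 times the uninduced value, with similar radii and no appreciable shift between parental cells with and without dox. Single-cell values will overlap and baselines will move between days, but roughly 90 cells per group should resolve the drop. I would run it as planned.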